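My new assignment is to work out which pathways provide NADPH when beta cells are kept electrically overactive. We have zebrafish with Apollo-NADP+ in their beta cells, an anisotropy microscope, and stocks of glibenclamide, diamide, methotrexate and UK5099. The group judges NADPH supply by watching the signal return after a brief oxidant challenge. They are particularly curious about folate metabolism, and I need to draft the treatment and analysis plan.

Anisotropy falls as free NADP+ rises, so I will be seeing both its synthesis and its reduction. Stress seems to enlarge the pool while recruiting folate cycling to reduce it. If I add methotrexate with the stressor, prolonged exposure may also inhibit NAD kinase, leaving no extra NADP+ to reveal the block. Cutting everything to an hour could miss the adaptation. I therefore need long stress and late inhibition.

1. I will give five-day fish 20 µM glibenclamide for eight hours, adding 50 µM methotrexate or vehicle for the final hour only. Staggered starts will preserve both intervals.
2. I will include eight-hour co-treatment, unstressed controls, and a final hour of 200 µM UK5099 as a positive control for slowing, with 10 to 15 fish per group.
3. I will record five minutes of baseline, five in 10 mM diamide and ten of washout. These are microfluidic settings, so I must confirm that oxidation levels off in my mount and unstressed fish recover in about five minutes.
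4. I will fit the phases separately and calculate the plateau shift in anisotropy as r(20 min) − r(5 min). Half-time will be the time to half of each fish's own recovery, since forcing a return to baseline makes incomplete recovery look slow.
5. I will compare absolute baselines and the depth and speed of the diamide drop, and check that an unresponsive sensor variant stays flat.

Stress should lengthen half-time, and UK5099 should lengthen it further. Late methotrexate should lower the plateau without detectably changing half-time, and co-treatment should erase that deficit. Unstressed fish should show little methotrexate effect. A pilot will tell me the deficit's size.

The evidence is pharmacological. LY345899 offers a second check on folate involvement, but I need NADP pool measurements before asserting the kinase mechanism. Another stressor, duration or cell type would mean establishing the timing again.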